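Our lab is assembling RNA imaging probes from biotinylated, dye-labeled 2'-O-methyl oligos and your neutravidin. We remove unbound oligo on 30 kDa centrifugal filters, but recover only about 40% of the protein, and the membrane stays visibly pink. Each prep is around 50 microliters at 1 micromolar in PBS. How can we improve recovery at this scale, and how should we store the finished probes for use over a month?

You're most likely losing probe by adsorption. Each prep holds only about 3 micrograms of neutravidin, so a little binding to membrane and plastic takes a large share. The pink fits that, although free dye-labeled oligo can stick too. Spinning oligo alone will show whether it does.

Use a 0.5 mL regenerated cellulose filter, soak it overnight in 5% Tween 20, then rinse thoroughly and spin water through twice, since leftover detergent can harm live cells. An hour in 1% RNase-free BSA also works, but confounds protein measurements. Pool three to five preps per filter to reduce the fractional loss.

Wash two or three times with PBS, using short spins at around 10,000 g and keeping at least 50 microliters, because overconcentration encourages aggregation. Recover by inverted spin at 1,000 g for two minutes, then rinse the membrane with 20 microliters and pool. If recovery stays poor, check for a colored pellet before filtering, which indicates aggregation, or try a 40 kDa desalting spin column and confirm oligo removal on a gel.

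Store near 1 micromolar in nuclease-free PBS, dark, in low-binding tubes. Keep a week's supply at 4°C and snap-freeze the rest in single-use aliquots at −80°C, testing one against fresh probe first. Skip azide for live cells, and spin before use to clear aggregates.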